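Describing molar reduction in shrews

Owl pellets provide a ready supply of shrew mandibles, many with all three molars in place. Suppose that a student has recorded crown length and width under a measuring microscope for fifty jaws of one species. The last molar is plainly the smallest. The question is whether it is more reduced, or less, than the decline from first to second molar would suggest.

The inhibitory cascade supplies the expectation M3 = 2M2 − M1. It seems natural to insert whichever measurement is handiest, but the resulting answer belongs to that measurement alone. Every area ratio is a length ratio multiplied by a width ratio. When the two follow different trends along the jaw, a tooth can lie above expectation in length and below it in area, or the reverse.

Both choices are defensible. The model was formulated for area, whereas length may share less genetic variation with body size.

The student should therefore analyze the same jaws twice, first with lengths and then with length × width. Each pass yields individual deviations, D = (M3 − 2M2 + M1)/M1, and a 95% bootstrap interval for their mean, and each deserves its own sentence in the report. Two wholly negative intervals support extra reduction, and two wholly positive ones support less reduction than predicted. Any other outcome calls for separate conclusions and a look at width ratios.

How often the measures conflict across species is unknown, so disagreement should be checked for and never assumed.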